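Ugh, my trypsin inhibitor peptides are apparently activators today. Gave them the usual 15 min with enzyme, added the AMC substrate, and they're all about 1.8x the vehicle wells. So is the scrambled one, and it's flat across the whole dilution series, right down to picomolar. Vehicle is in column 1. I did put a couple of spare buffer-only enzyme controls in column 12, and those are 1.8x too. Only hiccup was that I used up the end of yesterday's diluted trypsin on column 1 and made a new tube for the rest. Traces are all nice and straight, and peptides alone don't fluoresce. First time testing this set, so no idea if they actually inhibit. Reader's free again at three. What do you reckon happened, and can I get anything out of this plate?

Almost certainly yesterday's diluted trypsin lost activity through autolysis or sticking to the tube, so column 1 is low. Your column 12 controls got fresh enzyme and match the peptides, so there's no sign of activation.

You can salvage the plate by dropping column 1 and normalising to column 12. That puts everything near 100%, meaning no detectable inhibition over this range. It's provisional, since you only have two controls and they lack vehicle.

For three o'clock, I'd do this:

1. Make one fresh trypsin dilution for the whole plate, with 20% spare, and keep it on ice. About 10 mM calcium chloride in a phosphate-free buffer slows autolysis, and 0.01% Tween-20 limits sticking.
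2. Put vehicle and buffer-only controls on both sides. If they all match, that settles it. If only vehicle wells stay low, it's the solvent, and if all of column 1 does, it's position or dispensing.
3. Include a known inhibitor, such as 1 mM benzamidine or 1 µM aprotinin.
4. Remake the top peptide concentrations from stock, going higher if solubility allows, with matched solvent and substrate at or below Km.

If the known inhibitor works and the peptides still don't, trypsin may be eating them. Compare zero and fifteen minutes of preincubation, or check for cleavage by LC-MS, before writing them off.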